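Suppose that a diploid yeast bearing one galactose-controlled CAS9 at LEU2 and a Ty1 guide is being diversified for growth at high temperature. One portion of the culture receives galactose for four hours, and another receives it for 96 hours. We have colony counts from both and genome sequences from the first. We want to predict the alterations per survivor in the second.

Let k be alterations per pulsed clone. Steady accumulation predicts 24k, while survival solely through prior CAS9 loss predicts almost zero.

However, cutting promotes loss of heterozygosity and of chromosomes, and either can remove CAS9. Lineages that keep cutting mostly die. Survivors therefore probably experienced a brief burst of damage ending in CAS9 loss, which resembles a pulse.

Hence predict approximately k, calculated as pulse events divided by pulse clones, typically about three excluding aneuploidy. Keep survivors lacking CAS9, and prefer pulsing for its far better survival. The timing of loss is unmeasured, so verify this by sequencing several 96-hour clones.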